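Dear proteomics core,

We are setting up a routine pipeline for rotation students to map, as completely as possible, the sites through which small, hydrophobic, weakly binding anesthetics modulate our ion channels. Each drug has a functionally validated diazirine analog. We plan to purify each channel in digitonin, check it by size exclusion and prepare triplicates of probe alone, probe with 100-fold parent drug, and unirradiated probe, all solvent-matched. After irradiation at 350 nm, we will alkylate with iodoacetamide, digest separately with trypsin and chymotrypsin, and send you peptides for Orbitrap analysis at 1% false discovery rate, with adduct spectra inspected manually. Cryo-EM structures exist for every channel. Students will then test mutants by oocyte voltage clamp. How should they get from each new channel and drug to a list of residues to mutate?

A weakly bound anesthetic enters and leaves its pockets many times during irradiation, and what it finds depends on the channel's condition. By then, the channel has spent hours without membrane voltage or most of its lipids. It may have settled into a desensitized or inactivated conformation, with some cavities closed and others occupied by digitonin. A clean size exclusion peak shows assembly but cannot exclude this. Meanwhile, micelles absorb both probe and competitor, so a nominal 100-fold excess may protect poorly.

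Once activated, the probe must react before it escapes or meets water. It marks whichever nearby residue reacts readily, which need not contribute much to binding, and alkyl diazirines can favor acidic side chains through a longer-lived intermediate. The adduct then makes an already hydrophobic peptide harder to recover. Real pockets can therefore go undetected, and detected ones will be only partly outlined.

Other concerns carry less weight. Light at 350 nm does little direct protein damage, unirradiated samples expose dark chemistry, and manual inspection limits false assignments. Functional validation supports each analog's relevance, while two proteases improve coverage. None of these safeguards, however, reveals a pocket that was closed or left no recoverable adduct.

I am fairly confident that mutating only labeled, protected residues would risk an incomplete map, so I would make two changes. First, label in lipid nanodiscs or liposomes, using ligands where available to favor the states each drug modulates, and keeping the competitor soluble. Second, search the cryo-EM structures independently by membrane molecular dynamics flooded with parent drug, since docking scores discriminate poorly among such weak binders. Students should rank pockets supported by both protected adducts and simulation first, followed by those supported by either alone, especially where peptide coverage is missing. The mutation list should comprise the residues lining each pocket, whether labeled or not. Voltage clamp can then identify substitutions that alter drug modulation while largely preserving baseline gating.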